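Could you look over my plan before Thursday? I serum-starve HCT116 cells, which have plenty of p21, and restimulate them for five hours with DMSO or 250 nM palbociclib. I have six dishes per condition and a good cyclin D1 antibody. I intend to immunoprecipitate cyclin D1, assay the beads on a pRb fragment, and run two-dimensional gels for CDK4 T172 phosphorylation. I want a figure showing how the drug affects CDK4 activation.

Add a p21 immunoprecipitation, because that is where you should expect the decrease. Cyclin D1 precipitates can keep both their T172 phosphorylation and their activity at an effective dose. Washing should remove palbociclib, and although most cyclin D1-CDK4 normally carries p21, treatment apparently leaves the active complexes p21-free. Your cyclin antibody still collects them.

1. Confirm by DNA labeling that five hours falls within G1. Establish inhibition from phospho-T826 relative to total pRb in whole lysate.
2. Split every lysate between cyclin D1, cyclin D3 and p21 antibodies. Measure activity, CDK4, cyclin and p21 in each precipitate.
3. Divide the most acidic CDK4 spot, the T172-phosphorylated form, by total CDK4. Report activity per recovered CDK4, along with recovery itself.
4. Keep roscovitine on extra dishes throughout stimulation to show that you can detect a loss of cyclin-bound phosphorylation.

If cellular phospho-pRb falls while cyclin-associated activity holds, keep your dose. This pattern rests on qualitative blots from one line, so check the explanation by depleting p21 and precipitating cyclin D1 from the supernatant, where activity should remain.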